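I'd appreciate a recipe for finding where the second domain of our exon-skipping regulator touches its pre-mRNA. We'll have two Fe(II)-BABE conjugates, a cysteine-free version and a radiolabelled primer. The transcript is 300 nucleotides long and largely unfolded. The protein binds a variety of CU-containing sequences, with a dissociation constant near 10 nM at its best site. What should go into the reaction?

Design it around the fact that your protein has modest selectivity and plenty of exposed sequence to sample. Wherever weak sites greatly outnumber good ones, their combined signal can rival the one you want. On naked transcript, your conjugates may cut near many chance CU motifs, leaving the regulatory contact hard to recognise.

Dilute nuclear extract can clarify such maps, although it contains scavengers. Its RNA-binding proteins probably fill the lesser sites. Experience is narrow, so treat these amounts as starting points.

Briefly heat the RNA to 95°C and snap cool it. Use it at 0.1 µM in 20 mM HEPES-KOH at pH 7.4, 100 mM KCl and 2.5 mM MgCl₂. Include 9% splicing-competent extract, 1 mM ATP, 20 mM creatine phosphate, and 0.9 or 1.2 µM conjugate, despite the tight affinity. Incubate for 30–45 minutes at 30°C, chill, and cleave on ice for 10 minutes with fresh 5 mM ascorbic acid and 0.025% peroxide. Run an extract-free set too, and choose the condition with the best reproducible signal over your mock-conjugated cysteine-free protein.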